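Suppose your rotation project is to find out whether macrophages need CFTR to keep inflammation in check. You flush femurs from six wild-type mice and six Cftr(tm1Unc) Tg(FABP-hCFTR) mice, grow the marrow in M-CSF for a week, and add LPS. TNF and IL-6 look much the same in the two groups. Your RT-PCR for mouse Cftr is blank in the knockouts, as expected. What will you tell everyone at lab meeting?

Notice that your primers were for the mouse gene, while this animal also carries the human one. It was put there to protect the bowel, under a promoter regarded as intestinal. Yet the macrophages transcribe it too, at about the level at which normal macrophages transcribe their own Cftr. Your blank lane could not have told you that.

So tell the lab that the question is still open. We don't know for certain that the human protein works in these cells, but if it does, it could hide the very effect you wanted. Sixty mice would have the same problem as six.

Then change your donors. Get a null line that has no gut correction, and use its wild-type littermates. Once the macrophages have differentiated, treat their RNA with DNase and assay it twice, for the disrupted mouse region and for human CFTR. Run wild-type macrophages, CFTR-positive human epithelium and tubes without reverse transcriptase alongside. Blot with an antibody that sees both proteins. When neither is there, your LPS experiment can answer your question.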